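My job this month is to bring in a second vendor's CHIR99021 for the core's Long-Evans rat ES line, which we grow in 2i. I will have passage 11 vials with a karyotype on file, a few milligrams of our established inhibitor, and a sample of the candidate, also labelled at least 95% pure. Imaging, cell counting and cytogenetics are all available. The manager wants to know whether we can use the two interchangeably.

My first instinct is to compare growth curves, but they would miss the failure that matters. In rat ES cells, CHIR99021 from another source can push aneuploidy to half the cells or more in three passages while the dishes look fine. The label is no guarantee either. Related compounds in a bad product might add to GSK3 inhibition, or a contaminant might act some other way. Neither is established, and I can make this decision without knowing.

First I need a way back. I'll reserve established inhibitor and unexposed vials, and leave everyone's working cultures in their present medium. I'll also agree with the manager on the minimum euploidy and the largest acceptable drop, remembering that a sixth to a third of cells may be aneuploid even in good inhibitor.

Then I'll thaw a single vial and split it, so that both cultures start alike. Each gets 0.5 µM PD0325901 and 3 µM of one CHIR99021 product. I'll passage every 48 hours, at least three times, which means booking about a week plus karyotyping.

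Someone else will code the slides, and I'll score about 55 metaphases per culture, noting vendor and lot. For each euploid fraction p from n metaphases, the variance is p(1 − p)/n. I'll add the two variances, take the square root, and multiply by 1.96 to get the approximate 95% margin around the difference. This should usually reveal a 25-point fall, but a smaller one could slip through, so a nonsignificant difference won't be enough for approval.

If the candidate is clearly worse, I'll reject it and discard the cells grown in it. If both look bad, I'll investigate the stock, shared reagents and spreads. If I can't tell, I'll repeat from another vial with more metaphases. I'll sign off only when the candidate reaches our minimum and the interval excludes any drop beyond our limit.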